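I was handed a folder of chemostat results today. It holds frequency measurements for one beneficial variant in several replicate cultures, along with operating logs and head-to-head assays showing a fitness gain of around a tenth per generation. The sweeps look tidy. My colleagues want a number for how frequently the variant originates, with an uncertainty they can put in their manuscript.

My first instinct, like anyone's, is Wright–Fisher at the right effective population size. But what would tell me it had failed? The assays only test selection, and the fit can repair a mistimed sweep by raising the formation rate. At this selection strength, I should expect a convincing curve, a rate roughly four times too high, and an interval that excludes the real value.

So I need a simulator with nutrient supply and consumption, saturating growth, and Poisson division, washout and mutation. It should include rival beneficial mutants, begin at inoculation, and take generation zero from the logs. I'll train a spline-flow posterior estimator on 50,000 runs from wide log-uniform priors, repeat with a fresh set, and fit the replicates individually.

If my colleagues prefer Wright–Fisher, I'll feed it chemostat simulations with known parameters near ours, check interval coverage, and divide its rate by the overestimation factor I find. Testing it on its own simulations would hide the problem. I won't simply assume four, since that figure has little support across setups. The manuscript should also say that our rate depends on the model.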